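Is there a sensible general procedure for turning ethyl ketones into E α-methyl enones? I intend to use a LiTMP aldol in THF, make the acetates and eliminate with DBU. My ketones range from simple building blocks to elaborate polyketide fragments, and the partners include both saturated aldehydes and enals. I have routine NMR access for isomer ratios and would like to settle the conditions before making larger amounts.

Make cold enolization your default, because the elimination won't necessarily turn everything into E. Add 2 equivalents of LiTMP dropwise at −78 °C. After 30 minutes, raise the internal temperature to −50 °C for 20 minutes, then return to −78 °C for the aldehyde.

Elaborate ketones with saturated aldehydes give excellent E selectivity this way, but only about 3:1 E/Z if the enolate forms above −30 °C. That is a rough figure from a small body of examples, and the interval between those temperatures is uncharted. The cold sequence also works with an enal, although the effect of warming isn't established for enals or simple ketones.

For each new pairing, run two small reactions that differ only in whether the enolate stops at −50 °C or passes −30 °C. Take both through DBU and integrate the crude spectra. Clean E in both means you have latitude over that range. Matching mixtures mean you should examine the substrate and elimination, without excluding that −50 °C is too warm. Wherever the warm reaction gives extra Z, write the cold schedule into every batch.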